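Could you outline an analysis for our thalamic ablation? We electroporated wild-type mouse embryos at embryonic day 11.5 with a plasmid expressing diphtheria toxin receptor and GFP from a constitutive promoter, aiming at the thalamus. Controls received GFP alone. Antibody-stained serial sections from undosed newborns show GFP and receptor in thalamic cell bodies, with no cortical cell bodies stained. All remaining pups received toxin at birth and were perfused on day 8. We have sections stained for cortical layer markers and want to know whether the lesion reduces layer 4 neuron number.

A standard comparison of lesioned and control animals will answer this. Cortical counts become hard to interpret when a Cre driver may have switched on the receptor in cortex and its specificity was judged only at the endpoint, after early label could have faded. Your receptor was delivered locally, and you saw where it was at the age of injection. Cortical neurons lacked it, so you can proceed with the sections you have.

1. Confirm the lesion in every animal. Outline the relevant thalamic nucleus in evenly spaced sections, and multiply the summed area by the distance between sections to estimate volume. Decide how to exclude failed electroporations before looking at cortex.

2. Select matched levels of the cortical area supplied by that nucleus, on the electroporated side. Code the slides so that the person counting does not know the group.

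3. Draw strips of one fixed width from pia to white matter, and count marker-positive neurons in each layer. Counts per strip are preferable to density, which can stay constant while a layer thins.

4. Average the strips within each mouse. The mouse is your unit of replication, and you should account for litter if several litters contributed.

5. Calculate 100 × lesioned count / mean control count for each layer. Your GFP-only pups are the right reference because they shared the surgery and the toxin exposure.

6. Make layer 4 the primary comparison, and report the difference with its confidence interval and the individual animals plotted. Show the other layers alongside it.

If layer 4 is reduced, interpret that as a consequence of the thalamic lesion. Describe it as fewer marker-positive neurons, since these counts alone cannot distinguish cell loss from altered cell identity.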